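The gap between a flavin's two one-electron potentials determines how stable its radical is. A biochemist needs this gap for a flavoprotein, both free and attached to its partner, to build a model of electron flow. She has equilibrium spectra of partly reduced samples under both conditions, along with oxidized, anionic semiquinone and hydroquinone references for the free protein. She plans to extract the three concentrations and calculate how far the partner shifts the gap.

Call the oxidized, semiquinone and hydroquinone concentrations O, S and H. At equilibrium and fixed pH,

E(ox/sq) − E(sq/hq) = (RT/F) ln[S²/(OH)].

Any error in S therefore enters squared. After other absorbers are accounted for, the radical contributes ΔA = Δε × l × S at 377 nm, where Δε is the semiquinone-minus-oxidized coefficient and l is path length. If binding lowers the semiquinone's coefficient by δ in a bound fraction f, then

ΔA = (Δε − fδ) × l × S.

Free-protein references thus return approximately

S(apparent) = S × (1 − fδ/Δε).

A partner can consequently raise S while appearing to lower it, reversing the inferred shift.

Two unknowns require two measurements. Obtain S by electron paramagnetic resonance (EPR) of matched frozen samples with and without partner, calibrating nonsaturated double integrals against spin standards. Obtain fδ by mixing preformed semiquinone anaerobically with partner, without more reductant. Divide the shortfall from the dilution-corrected summed spectra by l × S, after excluding radical loss and partner reduction.

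Refit O and H using the corrected spectrum with S fixed, noting that freezing can shift equilibria. Evidence for nonzero δ rests on one protein pair. If all relevant states give additive spectra, the original references suffice.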